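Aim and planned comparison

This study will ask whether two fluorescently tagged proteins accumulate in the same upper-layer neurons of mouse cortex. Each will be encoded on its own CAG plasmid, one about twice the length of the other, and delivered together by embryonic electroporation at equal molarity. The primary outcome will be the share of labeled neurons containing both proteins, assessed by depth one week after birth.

The twofold difference in plasmid length would bias this outcome. In embryonic mouse cortex, the longer plasmid labels superficial, later-born neurons, while the shorter additionally labels deeper ones, despite identical promoters and molarity. Reduced overlap at depth would therefore arise without any difference between the proteins. Because equalizing length largely prevents this, we will extend the shorter plasmid with noncoding backbone DNA to match the longer. The primary analysis will use only brains given the matched pair, dividing double-positive cells by all labeled cells in each depth bin within each brain.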